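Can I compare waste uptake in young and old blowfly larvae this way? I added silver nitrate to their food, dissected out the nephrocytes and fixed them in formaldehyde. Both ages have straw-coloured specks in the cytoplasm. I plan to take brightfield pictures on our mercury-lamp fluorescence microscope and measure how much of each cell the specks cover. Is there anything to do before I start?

**Best answer:** Develop the specks with UV first, because pale silver deposits blend into the background and get undercounted. In fixed Drosophila nephrocytes, about 10 seconds of mercury light through the DAPI cube turns them permanently brown. Blowflies may differ, so expose a spare in steps until darkening stops, and check that silver-free cells develop no brown granules. If it works, focus each field in brightfield, give that same timed dose through the same objective, then photograph. Treat both ages identically, even apparently empty cells, since colour depends on light exposure as well as silver.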